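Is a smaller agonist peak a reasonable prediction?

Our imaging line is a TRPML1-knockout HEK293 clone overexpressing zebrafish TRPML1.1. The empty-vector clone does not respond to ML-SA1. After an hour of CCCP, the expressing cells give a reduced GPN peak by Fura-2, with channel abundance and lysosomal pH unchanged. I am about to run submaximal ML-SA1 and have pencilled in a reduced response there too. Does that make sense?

Best answer: First check which channel carries the agonist response, because that decides whether store content is a fair guide. Yours is zebrafish TRPML1.1, which responds to ML-SA1 but not to oxidants, so a smaller peak is the sensible prediction.

The reasoning can fail with mammalian TRPML1. Sustained ROS increase its opening enough to partly drain lysosomes while enlarging the agonist response, even under overexpression. A falling GPN peak beside a rising ML-SA1 peak then points to tonic activity. Your knockout has removed that channel, leaving no expected gain in gating to offset the lower driving force.

Go ahead as planned. Give each probe to its own sister coverslip in Ca²⁺-free solution with 1 mM EGTA, subtract the baseline, and divide the CCCP peak by the vehicle peak. If both ratios are below one, report them as consistent with a reduced store. They need not fall equally, since clearance shapes the peaks and GPN can also release ER calcium. The zebrafish channel's oxidant insensitivity rests on current recordings, so patch it if your imaging disagrees.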